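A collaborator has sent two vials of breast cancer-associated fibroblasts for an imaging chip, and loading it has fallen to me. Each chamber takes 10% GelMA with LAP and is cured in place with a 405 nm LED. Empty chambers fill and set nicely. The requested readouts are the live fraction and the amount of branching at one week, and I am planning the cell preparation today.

I should treat the fibroblasts with 5 mM pH-neutral N-acetylcysteine in medium for their last two hours in the incubator, rinse with PBS three times, and then harvest and load promptly. Direct loading is risky because even modest LAP photocuring can kill fragile stromal cells, leaving round bodies that look merely dormant. Preloading should blunt the suspected radical injury, while rinsing lets the chambers set. The benefit is partial and comes from pancreatic stroma, so I'll reserve untreated chambers and use live/dead staining to see whether breast fibroblasts also survive and branch better.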